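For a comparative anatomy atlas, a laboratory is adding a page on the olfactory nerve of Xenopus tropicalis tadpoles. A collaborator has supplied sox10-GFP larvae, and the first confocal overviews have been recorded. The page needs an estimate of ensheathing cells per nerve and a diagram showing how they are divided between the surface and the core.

Let N be the number of ensheathing cells in a region, p the fraction that carry a label, and B the number of other labeled cells. The image contains C = pN + B cells. Thus C estimates N only if p is near one and B is small, in both surface and core.

In the related Xenopus laevis, larval sox10-GFP fails this requirement. It marks a handful of round, unidentified cells, largely at the nerve surface, and anti-GFP does not recover the rest. Vimentin marks on the order of 300 fusiform cells across the nerve's depth. A reporter-based atlas would get number, shape and position wrong.

That knowledge comes from one line, and experience elsewhere is mixed. For tropicalis, each term needs checking afresh.

1. Define the space being wrapped. Label axons by nasal electroporation of fluorescent dextran about three days before fixing.
2. Raise p, which matters most. Fix for one hour, prepare 300 µm horizontal slices, and apply anti-vimentin at 1:250 for two nights at 4°C. Include anti-GFP and a nuclear dye.
3. Test whether the label finds wrapping cells. Reslice full-depth stacks at anterior, middle and posterior positions, and look for vimentin-positive processes enclosing axons.
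4. Reduce B. Omit the bulb, whose radial glia contain vimentin. Use fibronectin to recognize flat putative fibroblasts encasing the whole nerve, and set aside round surface cells, which may include macrophages.
5. Estimate N by counting nuclei of the remaining bipolar cells in surface and core. Tally sox10-GFP-positive cells separately to see whether they match that population in this species.
6. Draw cell outlines from single-cell dextran electroporations, since a cytoskeletal stain leaves out part of each cell.

If the wrapping test succeeds, publish the vimentin-based figures as putative ensheathing cells, using your own counts.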